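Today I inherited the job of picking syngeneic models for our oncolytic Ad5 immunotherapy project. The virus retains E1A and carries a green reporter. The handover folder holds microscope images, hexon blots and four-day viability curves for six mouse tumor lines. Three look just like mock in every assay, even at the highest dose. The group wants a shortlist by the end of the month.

What does a line need to do for this project? It has to take up virus and become a better immune target. Nothing in the folder rules that out, because infection can stop after early gene expression. A line without fluorescence, hexon or death may still express E1A, increase MHC I and CD80, and respond as a tumor.

So my shortlist has to rest on E1A. I will give each line 0, 10, 100 and 1,000 PFU per cell, with a permissive human line alongside, and blot lysates from 24 and 48 hours. Cells washed straight after inoculation will show me any carryover. Faint bands go to RT-qPCR with a no-reverse-transcriptase control. Viral DNA would not settle it, since particles can simply stick to the surface.

Any line with new E1A stays. I will remove one only if the top dose gives nothing and the human control is positive. Then I will stain the keepers for MHC I and CD80 without an EGFP gate. The precedent is narrow, so each still needs an efficacy test in immunocompetent mice.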